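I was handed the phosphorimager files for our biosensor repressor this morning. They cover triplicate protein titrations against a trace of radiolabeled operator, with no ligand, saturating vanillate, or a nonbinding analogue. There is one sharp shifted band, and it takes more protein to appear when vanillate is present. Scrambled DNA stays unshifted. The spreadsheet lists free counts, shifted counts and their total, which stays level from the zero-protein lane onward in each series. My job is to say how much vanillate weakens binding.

Probe in a gel shift can be free, in a soluble complex, or caught in aggregates that never run. I can treat everything that is not free as bound only if that third pool is negligible. When a protein drags DNA out of solution, a ligand that keeps it dissolved returns probe to the free band and imitates a loss of affinity.

If that were happening here, free plus shifted counts would sag as protein increased and recover with vanillate. The totals stay at the zero-protein value, so every count leaving one band turns up in the other. The scrambled control also tells me that binding is specific. I have no reason to add pelleting tests or move to another instrument.

I will do the ordinary analysis. For each lane, fraction bound is shifted counts divided by total counts. With trace probe, I can fit fraction bound = P/(Kd + P), where P is protein concentration. Then I will divide the vanillate Kd by the ligand-free Kd, and call binding weaker if that change clearly exceeds both the scatter among triplicates and any shift with the analogue.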